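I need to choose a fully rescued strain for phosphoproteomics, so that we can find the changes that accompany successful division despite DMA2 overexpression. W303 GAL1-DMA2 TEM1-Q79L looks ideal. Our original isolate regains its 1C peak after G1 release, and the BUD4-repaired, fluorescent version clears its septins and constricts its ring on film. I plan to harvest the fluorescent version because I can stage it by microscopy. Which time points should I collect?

Your evidence of division comes from a different BUD4 genotype than the one you would harvest. TEM1-Q79L restores clearance and proliferation with either allele, but restores the 1C peak only with the native truncation, so you risk profiling failed division.

Before choosing times, make marked control, GAL1-DMA2, TEM1-Q79L and double strains with each allele. Measure clearance, constriction, DNA content and growth separately within each background. Harvest the strain that demonstrably divides, with its matched controls, sampling before clearance, during constriction and as 1C returns. Keep the repaired version as a partial-rescue comparison.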